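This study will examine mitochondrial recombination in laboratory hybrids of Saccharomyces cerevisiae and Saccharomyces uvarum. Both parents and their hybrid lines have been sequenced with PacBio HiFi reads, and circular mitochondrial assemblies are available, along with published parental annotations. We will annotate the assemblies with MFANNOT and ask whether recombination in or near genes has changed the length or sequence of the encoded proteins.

Annotating directly with table 3 could make an exchange of flanking DNA look like a change in protein length. With that table, MFANNOT accepts upstream AUA codons as starts, although they are not established initiators in yeast mitochondria. Lines with identical coding regions but different flanks could then receive different N-termini, all free of internal stops. We will therefore set boundaries and translate in separate steps.

1. We will define all coordinates by running MFANNOT with `-g 4`. Table 4 shares its stop codons with table 3 and also reads UGA as tryptophan, so it introduces no premature stops.

2. We will discard the proteins from that run, because they will carry leucine at CUN and isoleucine at AUA, where Saccharomyces uses threonine and methionine.

3. We will extract the exons at those coordinates, join them in coding order and translate them with table 3, the code of both parents. Exported records will also specify table 3.

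4. We will curate the published parental annotations to the same standard before comparing them with ours.

5. We will confirm that every core gene begins with AUG and compare aligned N-termini and lengths with curated homologs. Any overhang beginning at AUA ahead of the conserved methionine will be treated as a probable artifact, unless there is direct evidence of initiation there.

6. We will inspect truncations, readthroughs and intron boundaries by hand, since the choice of table does not repair these.

7. We will run MFANNOT under table 3 solely to see how far the starts move. Base composition suggests a few to a few dozen codons, but that is only an estimate.

A difference in protein length will be attributed to recombination only after it has passed these checks.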